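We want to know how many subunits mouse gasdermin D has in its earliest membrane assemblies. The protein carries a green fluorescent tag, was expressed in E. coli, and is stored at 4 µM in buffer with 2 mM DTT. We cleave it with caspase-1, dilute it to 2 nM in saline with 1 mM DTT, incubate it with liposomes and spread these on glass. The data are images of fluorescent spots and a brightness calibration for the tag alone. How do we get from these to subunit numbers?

A spot appears only if protein binds, survives washing and fluoresces. Spot density therefore reports retention, while brightness describes only the survivors. Failed assembly can remove spots without adding monomers, so a brightness histogram alone can conceal it.

Retention depends on the buffer. At 2 nM protein, 1 mM DTT, TCEP or 2-mercaptoethanol markedly suppresses stable membrane association. The procedure follows from this.

1. Dilute and incubate in neutral HEPES-buffered saline without reductant. Carryover equals stock reductant concentration divided by dilution factor, here 2 mM/2,000 = 1 µM, plus the caspase's contribution. No safe dose is established, so exchange buffers or titrate what remains.
2. Establish whether the cysteines are free, since protein from E. coli can already be S-acylated, mainly at Cys192. Block with N-ethylmaleimide, cleave thioesters with hydroxylamine, capture the exposed thiols and immunoblot. Include C192A and a control without hydroxylamine.
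3. Binding also needs anionic lipid, so incubate 2 nM cleaved protein for an hour with phosphatidylcholine liposomes containing 1 mol% PI(4,5)P2, then form the bilayer. Because concentration affects size, dilute crowded samples only after incubation.
4. Calculate density as spots divided by area, multiplied by that later dilution factor. Expect lower values for uncleaved protein and for a parallel sample with 1 mM DTT. Findings differ between laboratories, so use that sample to check the loss yourself.
5. Only then fit brightness with Gaussians centered at q, 2q, 3q and so on, where q is one fluorophore's brightness, and correct for dark tags. Expect mostly dimers and trimers.

The reasoning stops short of a mechanism. Reductants might remove the acyl anchor or disturb transient thiol interactions, but C192A can reach normal density, so anchor loss alone is an unlikely explanation. That mutant also permeabilizes liposomes poorly, which means that normal density cannot establish function.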